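Can a reference stock give a repeatable but misleading answer? The wheat line 1AL6 supposedly lacks the end of one chromosome arm, yet some markers from that region still amplify, possibly from a relocated fragment. Anyone trusting its description maps them wrongly, because the stock contains more than its records say.

**Exercise**

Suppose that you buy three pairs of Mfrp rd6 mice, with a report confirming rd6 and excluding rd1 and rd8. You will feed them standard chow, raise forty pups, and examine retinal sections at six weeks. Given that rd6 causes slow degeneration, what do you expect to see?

**Solution**

The prediction relies on a partial record, and unrecorded inheritance gets attributed to whatever is recorded. The report is like the wheat line's description, and a second mutation is like its retained DNA. Such a mutation could make rd6 seem fast.

Expect a thinned but present outer nuclear layer, provided that rd6 acts alone. Commercial rd6 stock can also carry Pde6b rd10, at an unknown frequency. If both parents are carriers, about a quarter of their pups will have lost that layer.

An rd1 assay misses rd10, so sequence Pde6b exon 13 before pairing. Overlapping C and T peaks at c.1678 identify a carrier, which you should replace. Image the first litters by optical coherence tomography at four and six weeks to catch defects outside the panel.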